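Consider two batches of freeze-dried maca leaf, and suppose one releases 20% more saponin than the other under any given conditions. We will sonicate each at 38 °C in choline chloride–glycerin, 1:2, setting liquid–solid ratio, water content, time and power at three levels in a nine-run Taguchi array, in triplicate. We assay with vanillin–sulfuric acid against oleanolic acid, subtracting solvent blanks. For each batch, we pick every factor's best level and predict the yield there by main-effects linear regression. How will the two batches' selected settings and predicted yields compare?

We should select the same settings for both batches, and predict a yield about 20% higher for the richer one. Each of its nine run means is 1.2 times the corresponding mean for the other batch, and blank subtraction preserves that ratio within the assay's linear range. Every factor's level averages therefore scale by 1.2, leaving their ranking unchanged. The regression intercept and slopes scale by 1.2 too, and so does the prediction.

We might wonder about curvature or interactions, which a main-effects linear fit to nine runs would miss. They could make the predicted yield inaccurate, or leave the true optimum elsewhere. To alter our comparison, however, they would have to differ between batches, and a constant 20% advantage means the two response surfaces have the same shape. Any such error is the same percentage in both and cancels in the ratio.

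Measurement scatter could swap two nearly tied levels, with little effect on yield. Apart from that, we expect matching settings and predicted yields in a ratio of 1.2 to 1.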